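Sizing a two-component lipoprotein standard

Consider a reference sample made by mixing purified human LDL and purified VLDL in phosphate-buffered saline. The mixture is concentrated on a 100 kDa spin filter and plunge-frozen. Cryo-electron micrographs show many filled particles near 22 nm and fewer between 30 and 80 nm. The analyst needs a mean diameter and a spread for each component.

Both populations can be measured directly. LDL becomes hard to see when plasma itself is retained on such a filter, because protein that survives washing overlaps it in the image. This standard contains only purified lipoproteins and buffer, so that background is absent. Pick both classes in thin vitreous ice, verify a subset by eye, and multiply each diameter in pixels by the calibrated pixel size. Report the mean and standard deviation for each class. Cleanup on a 35 nm size exclusion column is unnecessary and would deplete the LDL.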